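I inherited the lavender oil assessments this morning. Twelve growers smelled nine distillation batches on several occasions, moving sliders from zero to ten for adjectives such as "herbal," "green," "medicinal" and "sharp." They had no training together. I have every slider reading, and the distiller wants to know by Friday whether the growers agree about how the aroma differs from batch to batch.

Untrained noses often attach different adjectives to one change. If a grower raises "medicinal" where another raises "sharp," correlating matching sliders hides their agreement, and subtracting slider baselines won't reveal it. I need each grower's own spacing of the batches. I'll average their repeats, then take the Euclidean distance across all sliders for each of the 36 batch pairs. Next I'll correlate those distances between every two growers and average the correlations. That tells me whether they find the same batches similar, though not whether they smell identical things.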